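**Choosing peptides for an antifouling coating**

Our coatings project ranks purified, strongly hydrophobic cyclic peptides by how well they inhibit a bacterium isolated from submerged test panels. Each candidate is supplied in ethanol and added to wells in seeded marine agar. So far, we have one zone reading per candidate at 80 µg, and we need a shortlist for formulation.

1. Keep candidates that gave no zone. Such peptides can inhibit at one dose yet show nothing at ten times more.
2. Retest each from 0.05 to 100 µg in roughly tenfold steps, holding ethanol volume fixed so that only dose changes.
3. Use twofold steps to find where clearing starts, peaks and stops, because the largest load may rank candidates wrongly.
4. Shortlist from the complete curves, blanks included. High-dose loss is sparsely documented, so only these curves will show whether it affects this organism.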